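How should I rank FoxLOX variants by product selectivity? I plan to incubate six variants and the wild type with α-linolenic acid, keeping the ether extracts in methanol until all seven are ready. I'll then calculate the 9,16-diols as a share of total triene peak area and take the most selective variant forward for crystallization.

Most people would just integrate everything at 270 nm. However, methanol-handled FoxLOX extracts from this substrate contain two equally abundant 9-methoxy-16-hydroxy trienes, probably solvent artifacts, which could distort your denominator.

First split a fresh wild-type extract. Analyze one share immediately by LC/MS, using no methanol anywhere. Hold the others in methanol and dry acetonitrile at one temperature, checking negative-mode m/z 323 after minutes and several days. If only methanol yields the pair, keep all seven extracts out of it and rank the variants from prompt injections.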